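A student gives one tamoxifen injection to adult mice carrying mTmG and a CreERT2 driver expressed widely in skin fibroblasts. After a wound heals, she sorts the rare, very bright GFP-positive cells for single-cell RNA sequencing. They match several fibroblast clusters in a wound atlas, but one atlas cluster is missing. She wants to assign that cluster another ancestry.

**1. Which detail would catch a specialist's eye?**
A widely expressed driver yielded only rare labeled cells after one pulse, suggesting limited recombination.

**2. Why do bright cells and deep sequencing not settle the ancestry?**
Unrecombined descendants never enter the sorted sample. Even Rosa26 reporters can differ over tenfold in recombination, and the brighter one may label fewer cells.

**3. What should she do first?**
She should dose mTmG and R26R-EYFP littermates identically, compare labeled fractions of live cells within several litters, and seek the missing cluster using whichever reporter proves more efficient.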